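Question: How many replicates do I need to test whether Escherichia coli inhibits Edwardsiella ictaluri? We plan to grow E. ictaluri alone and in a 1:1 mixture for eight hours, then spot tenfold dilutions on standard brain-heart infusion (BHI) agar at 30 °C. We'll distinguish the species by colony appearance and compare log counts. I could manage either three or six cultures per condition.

Best answer: Before choosing a number, notice that your treatment follows the sample onto the measuring plate. One group of cells will be counted beside another species, and the other without it. Whenever neighbours can make a medium more hospitable, the groups may be recovered with different efficiencies, and replication only makes that bias more precise.

On ordinary BHI agar, E. ictaluri can produce patches where you expect colonies, probably because isolated cells are stopped by peroxide that a crowd would destroy. E. coli makes catalase, so it could rescue nearby cells in the mixed spots while your controls go unaided. Real inhibition might then look like no effect.

Fix the plates first. Bovine liver catalase at 100 U/mL restores individual colonies. For a powder rated at 2,500 U/mg, that is 40 mg per litre, freshly dissolved, filter-sterilized and added to agar cooled to 45–50 °C. Use the same batch for controls and mixtures. Plate each species alone to confirm that you can pick out the yellowish E. ictaluri. If you need a selective agent, keep the catalase and measure recovery against nonselective catalase agar, since plain BHI may itself fail. Then run at least three independent cultures per condition, using their scatter to judge whether the final experiment needs six.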